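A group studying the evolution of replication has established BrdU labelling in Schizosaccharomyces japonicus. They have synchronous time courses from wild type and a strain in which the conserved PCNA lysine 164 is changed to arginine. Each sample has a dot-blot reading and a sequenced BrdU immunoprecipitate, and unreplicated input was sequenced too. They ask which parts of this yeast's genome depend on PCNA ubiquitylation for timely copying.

Any difference measured in a lysine mutant combines the loss of that residue's modifications with whatever the substitution does to the protein. Two strains cannot separate these contributions.

In S. pombe, impairment of PCNA itself seems to dominate. K164R's slow bulk synthesis is not matched by deleting the ubiquitin ligase Rad18, and its lowered DNA-bound Polε is not matched by deleting Rad18 or the SUMO ligase Pli1. The derivation therefore begins with genetics.

1. Deleting a ligase removes its modification while sparing the lysine. Collect matching data for deletions of the rad18 and pli1 counterparts, plus rad18Δ K164R, timing entry and progression separately.
2. Ubiquitylation cannot be lost twice. A defect caused by its loss should therefore occur in both rad18Δ and K164R, and be no worse in the double. Count K164R-only defects as allele effects, and map mainly with rad18Δ.
3. Total BrdU tracks total synthesis, so global progress is G = dot-blot signal/final signal.
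4. Sequencing reports each region's share of the label. For a bin of about 300 bp, depth-normalised counts divided by unreplicated input give E = c × f/G, where f is the bin's replicated fraction and c is its recovery bias.
5. At completion, f and G both equal one, so E(final) = c. Rearranging gives f = E × G/E(final).
6. Equal clock times need not mean equal progress. Fit f against G with a cumulative normal curve, and compare strains at G = 0.25, 0.5 and 0.75.
7. Altered initiation could also shift timing, so examine origin usage in hydroxyurea.

The S. pombe expectation is subtle: late regions between origins lag in rad18Δ, with less loaded PCNA and more single-stranded gaps. Evidence from different labs is mixed and may not transfer, so check with chromatin fractionation and S1 digestion in this species. Single deletions also leave redundant or other modifications untested.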